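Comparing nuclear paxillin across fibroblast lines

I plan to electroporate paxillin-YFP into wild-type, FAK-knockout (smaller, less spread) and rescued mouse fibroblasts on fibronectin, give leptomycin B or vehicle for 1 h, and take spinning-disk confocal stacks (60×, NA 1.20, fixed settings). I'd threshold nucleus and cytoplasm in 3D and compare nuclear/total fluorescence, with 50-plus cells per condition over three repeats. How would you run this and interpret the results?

Let's start with what 3D thresholding suits: thick cells whose compartments are larger than the optical blur and clearly brighter than background. Do our fibroblasts qualify?

Their nuclei do. We might worry that rounder knockouts pile cytoplasm around the nucleus and inflate its signal. But axial resolution is roughly 0.8 µm against a nucleus several micrometres thick, so contamination mostly affects a rim, with some pinhole haze. Rounder nuclei also have proportionally less rim. This could blur a small difference but is unlikely to create a large one, especially one that survives eroding the mask.

Thin lamellae qualify less well, since a high threshold would drop them and shrink the total in spread cells. A generous cell outline, summed after background subtraction, handles that.

So we run it as planned, defining nuclei with a DNA stain and comparing cells with similar, modest expression. We also record nuclear volume fraction and nuclear/cytoplasmic mean intensity, to distinguish a proportionally bigger nucleus from real enrichment. Vehicle gives the steady-state distribution, and the leptomycin increase gives net accumulation over an hour with CRM1 export blocked. A knockout difference that rescue reverses supports FAK-dependent paxillin localisation, whether direct or through adhesion and spreading.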